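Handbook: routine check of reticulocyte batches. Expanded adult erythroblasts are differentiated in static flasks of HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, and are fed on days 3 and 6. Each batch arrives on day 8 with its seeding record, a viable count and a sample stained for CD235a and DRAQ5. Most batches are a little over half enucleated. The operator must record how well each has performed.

Enucleation depends on the basal medium as well as the cells. Iscove's medium can roughly halve the day 8 figure relative to human plasma-like medium (HPLM), even with 10% plasma. These batches already have HPLM and sufficient supplements, so score them as usual.

1. Gate CD235a-positive, DRAQ5-negative cells, because reticulocytes lack nuclei.
2. Exclude extruded nuclei, which inflate counts.
3. Inspect a cytospin, since debris can mislead gating.
4. Record viable count × enucleated fraction ÷ cells seeded, because percentages hide cell loss.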